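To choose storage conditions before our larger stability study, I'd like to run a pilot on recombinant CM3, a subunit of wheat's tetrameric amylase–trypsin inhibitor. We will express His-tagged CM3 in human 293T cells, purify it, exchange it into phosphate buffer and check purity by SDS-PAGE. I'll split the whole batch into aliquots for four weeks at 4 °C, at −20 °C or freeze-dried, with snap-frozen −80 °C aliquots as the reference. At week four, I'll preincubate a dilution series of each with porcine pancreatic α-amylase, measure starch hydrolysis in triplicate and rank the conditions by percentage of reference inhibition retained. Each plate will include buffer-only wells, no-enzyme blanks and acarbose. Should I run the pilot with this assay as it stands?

Your plate controls cover the assay itself well. Buffer-only wells define uninhibited activity, no-enzyme blanks reveal background, and acarbose shows that inhibition can be detected. Freezing or drying in phosphate may damage the protein through pH shifts, but that is a legitimate part of what you are comparing.

The ranking, though, divides by the inhibition from your reference, so it depends on fresh CM3 inhibiting this enzyme appreciably. In wheat, CM3 works within a tetramer alongside other CM subunits, typically CM2 and CM16. The activity of that assembly need not carry over to one subunit, and expressing CM3 alone supplies none of its partners. Human cells can form disulphide bonds if the protein enters the secretory pathway, but even correct folding would not replace the missing contacts. The tag and any mammalian modifications add further uncertainty. Your preparation might inhibit, but weak or absent activity against porcine amylase is a serious possibility.

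Would anything in the plan warn you? SDS-PAGE shows size and purity, while acarbose works regardless of the state of CM3. The −80 °C aliquots would be just as inactive as the others if the starting material were inactive. A dilution series helps only if there is a response to titrate. You could therefore commit the whole batch, wait four weeks and end up ranking ratios of noise, unable to distinguish storage damage from activity that was never there. Finding out beforehand costs a little protein and about a day.

I would not start the storage period yet. First run a dilution series of freshly purified CM3 in this exact assay, against matched buffer. If it gives reproducible, dose-dependent inhibition large enough for a partial loss to be measured, aliquot the rest and proceed as planned. If it does not, this assay cannot rank your conditions, and you should switch the pilot's readout to recovery of soluble, unaggregated CM3 by size-exclusion chromatography, describing the result as physical stability only.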